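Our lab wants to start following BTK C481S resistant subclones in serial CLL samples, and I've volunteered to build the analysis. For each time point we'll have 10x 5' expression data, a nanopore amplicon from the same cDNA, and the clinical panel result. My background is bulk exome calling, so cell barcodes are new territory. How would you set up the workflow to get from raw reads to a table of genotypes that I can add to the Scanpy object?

I'd use wf-single-cell followed by a short pysam script, counting molecules at the known site instead of running a variant caller.

- Run Cell Ranger, basecall with Dorado's super-accurate model, and give wf-single-cell the correct 5' kit version.
- Group tagged reads by corrected barcode and UMI, keeping Cell Ranger's cells. Check both c.1441T>A and c.1442G>C, remembering that BTK is on the minus strand.
- Spurious molecules with valid barcodes can inflate mutant calls, so also make a strict set requiring each barcode and UMI pair in Cell Ranger's BTK molecules. Use it to identify mutant populations, reserving permissive calls for expression comparisons within them.
- Start with three reads and 80% agreement per UMI, tightening until T cells are essentially negative.
- Export sample, barcode, allele counts and both genotypes, leaving uncovered cells unknown. Left-join to adata.obs on sample and barcode, watching the "-1" suffix.

BTK is X-linked, so each cell expresses one allele. When comparing both sets with the panel, expect a mutant fraction near the VAF in men and twice it in women, allowing for differences in purity.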